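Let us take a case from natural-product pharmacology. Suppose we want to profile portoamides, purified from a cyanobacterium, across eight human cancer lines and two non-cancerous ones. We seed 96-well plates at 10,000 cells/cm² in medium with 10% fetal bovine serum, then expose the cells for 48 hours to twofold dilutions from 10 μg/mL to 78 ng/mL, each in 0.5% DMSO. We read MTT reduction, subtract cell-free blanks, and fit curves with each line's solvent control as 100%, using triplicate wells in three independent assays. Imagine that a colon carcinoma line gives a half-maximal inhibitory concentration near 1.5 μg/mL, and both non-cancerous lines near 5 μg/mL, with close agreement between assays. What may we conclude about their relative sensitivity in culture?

We notice the 0.5% DMSO, which can slightly slow some lines over 48 hours. However, every dilution contains the same amount, and each line's own solvent control defines 100%, so any such loss is already in the baseline. To create a threefold gap, DMSO would have to alter growth or drug response drastically in particular lines, which is unlikely at this generally tolerated concentration. Both midpoints also lie within our tested range and agree between assays. We may conclude that the colon carcinoma line is about three times as sensitive to portoamides as either non-cancerous line, as measured by MTT reduction after 48 hours in culture.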